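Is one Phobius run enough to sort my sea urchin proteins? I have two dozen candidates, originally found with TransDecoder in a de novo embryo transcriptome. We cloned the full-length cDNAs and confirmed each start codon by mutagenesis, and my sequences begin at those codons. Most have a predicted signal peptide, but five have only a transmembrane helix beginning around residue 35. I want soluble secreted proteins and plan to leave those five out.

Filtering after one run can lose secreted proteins when TransDecoder starts them too far upstream, because the added residues make a signal peptide look like a membrane helix. The remedy then is to trim to the closest methionine before the helix and predict again. Your starts are experimentally confirmed, however, so the residues ahead of those five helices are real. Cutting them off could disguise true anchors as signal peptides. Go ahead and exclude the five as likely membrane proteins, keeping the candidates with a signal peptide and no transmembrane helix.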